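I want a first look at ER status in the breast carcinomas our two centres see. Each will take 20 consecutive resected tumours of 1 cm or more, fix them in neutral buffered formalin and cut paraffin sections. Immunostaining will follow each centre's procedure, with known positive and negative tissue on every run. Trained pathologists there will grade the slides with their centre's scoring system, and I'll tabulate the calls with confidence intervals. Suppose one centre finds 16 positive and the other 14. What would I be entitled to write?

If these figures proved wrong despite satisfactory controls, one place to look would be the reading. Control tissues show that staining worked, but not that two pathologists using different scoring systems would call a faint tumour alike. However, ER staining is strongly bimodal: most carcinomas are either clearly negative or extensively positive. Tumours in the disputed range of about 1–10% stained cells make up only a few percent, so roughly zero to two calls among 40 might change. That could contribute to the gap between centres, but would shift the pooled figure by about five percentage points at most, well inside its sampling uncertainty.

The other step that run controls cannot see is each specimen's fixation. Delayed or inadequate fixation can weaken ER staining and produce false negatives. Several tumours would have to lose essentially all their signal to alter the picture, which is unlikely with routine handling in buffered formalin. Staining of normal ducts in the negative cases offers a convenient check.

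The report can therefore state that 30 of 40 consecutive resected carcinomas of at least 1 cm were ER positive by local assessment, or 75%, with a 95% confidence interval of about 60–86%, in keeping with the usual frequency. The centres found 80% (about 58–92%) and 70% (about 48–85%), and each centre's cutoff should be given. A difference of two tumours is readily explained by chance, so it provides no evidence that the centres differ, although samples this small cannot establish equivalence.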